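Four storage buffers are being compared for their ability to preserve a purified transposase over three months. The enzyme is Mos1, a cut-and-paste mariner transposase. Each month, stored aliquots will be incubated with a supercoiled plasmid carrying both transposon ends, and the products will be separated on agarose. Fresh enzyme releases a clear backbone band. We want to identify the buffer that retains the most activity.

The standard excision assay will be run on uncut plasmid. Linearizing a donor beforehand matters when testing copy-out/paste-in enzymes, whose joining of ends into a Figure-eight intermediate can be undetectable on supercoiled DNA. Mos1 excises its element by cutting both strands at each end and makes no such intermediate. Supercoiled plasmid is a normal substrate for it, so no change is needed.

Three separately stored aliquots per buffer will be tested at each date, with equal protein and donor amounts. We will choose an incubation short enough that product is still accumulating, and adjust the reactions so that carried-over buffer components match. A no-protein lane will provide the background.

Excision will be calculated as backbone band intensity divided by total lane intensity, using unsaturated images. Retained activity will be that value divided by the same buffer's starting value. We will plot the means and their confidence intervals over time, and select the buffer with the highest retention at three months, reporting any differences too small to resolve.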